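In the kidneys of mice with Fabry disease, some molecules of the stored lipid Gb3 carry extra hydroxyl groups. For unknown reasons, enzyme treatment barely lowers these forms, so adding all forms together makes quite different treatments look alike.

Similarly, geneticists searching a mixed tissue for variants that disrupt protein binding sites in DNA can miss a protein confined to one cell type, because regions from other cells water down its signal. In both cases, summing unlike parts obscures the informative one.

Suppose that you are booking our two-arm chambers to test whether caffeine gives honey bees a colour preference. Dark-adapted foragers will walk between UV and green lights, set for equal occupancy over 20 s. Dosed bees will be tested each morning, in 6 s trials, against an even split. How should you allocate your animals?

That even split comes from summing early and late behaviour, and a sum need not describe either part. Your six seconds are like the responsive lipid or the single cell type, except that the remainder pushes the opposite way. Green leads for about ten seconds before UV overtakes, probably because UV retains its visitors. More dosed bees would only make a false caffeine effect more convincing.

Spend animals on calibration and controls first. Matching over 20 s dims UV until it wins only about a third of first entries, and the match holds only for that window. Assign one batch to several intensity ratios in 6 s trials, using your final score, and a fresh batch to confirm the balance point. Divide the rest between caffeine and vehicle each morning, and examine first choices and second-by-second occupancy separately.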